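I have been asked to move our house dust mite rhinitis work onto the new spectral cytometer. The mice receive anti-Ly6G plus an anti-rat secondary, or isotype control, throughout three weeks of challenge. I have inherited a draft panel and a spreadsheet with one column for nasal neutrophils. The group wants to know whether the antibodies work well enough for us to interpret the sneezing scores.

Above all, I must count Siglec-F+ and Siglec-F− neutrophils separately at every harvest. Over weeks, these antibodies can hold down the positive cells while reducing the negative ones erratically. Whatever the instrument, that single column would conceal which population the mice lacked.

My panel therefore needs Siglec-F, and neither it nor CD11c can go in the dump channel. I will stain Ly6G intracellularly, since injected antibody covers the surface epitope, and exclude blood cells with intravenous anti-CD45. Among live CD11b+ singlets, Ly6G will distinguish neutrophils from eosinophils.

For days 7, 14 and 21, I will tabulate each subset's percentage and absolute count beside the total. Each gets its own depletion estimate, 100 × (1 − treated mean count / same-day isotype mean count), and confidence interval.

If sneezing continues unchanged, I cannot dismiss a subset that survived. If it eases, the lost subset is implicated, though perhaps not alone, since the antibody targets both. Evidence for this imbalance is thin and labs differ, so my own counts must show whether it occurs in allergy.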